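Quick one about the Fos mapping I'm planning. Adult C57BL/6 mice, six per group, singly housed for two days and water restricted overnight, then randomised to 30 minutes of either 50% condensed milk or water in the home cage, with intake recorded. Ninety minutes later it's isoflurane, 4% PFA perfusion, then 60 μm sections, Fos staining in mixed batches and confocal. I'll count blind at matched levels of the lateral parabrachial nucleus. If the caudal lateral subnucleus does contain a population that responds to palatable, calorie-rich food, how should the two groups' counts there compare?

The overnight water restriction stands out, because thirst and rehydration can both induce Fos in the lateral parabrachial nucleus. However, both groups are restricted and both then drink, so that background is largely shared. To mimic a food response, it would have to be much stronger with milk, and your intake records will show whether the volumes differed substantially. It is more likely just to lift the water group's counts above those of an undisturbed mouse.

You should therefore see clearly more Fos-positive cells in the caudal lateral subnucleus after condensed milk than after water. Perfusing ninety minutes later suits the Fos protein peak, so the timing is good for catching that difference.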